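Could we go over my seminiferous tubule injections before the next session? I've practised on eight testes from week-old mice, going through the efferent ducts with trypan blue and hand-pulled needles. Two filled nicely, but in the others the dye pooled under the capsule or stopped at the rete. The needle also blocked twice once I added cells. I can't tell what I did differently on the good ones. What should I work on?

Work on needle depth first. Dye under the capsule usually means you've gone through the rete, which is tiny at this age.

1. Clear the fat, align the needle with the duct bundle and advance almost parallel to the surface, stopping just inside the rete.
2. Give a tiny test pulse, then deliver about 2 µL slowly. If filling stalls at the rete, withdraw slightly and relax the traction, since more pressure can rupture it.
3. Bevel and measure your tips, aiming for about 40 µm. Needle variation may explain your two successes.
4. Add DNase, strain cells at 40 µm, keep them cold and load just before injecting. If blocking persists, halve the concentration.

Practise on cadavers with several spare needles ready, and film each attempt so you can compare angles.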